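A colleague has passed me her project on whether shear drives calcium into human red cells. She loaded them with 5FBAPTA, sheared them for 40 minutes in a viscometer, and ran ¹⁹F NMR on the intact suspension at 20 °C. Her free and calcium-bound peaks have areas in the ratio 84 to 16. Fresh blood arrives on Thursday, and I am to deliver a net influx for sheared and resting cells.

The probe temperature is what catches my eye. At 20 °C, with so much hemoglobin around, some calcium-loaded chelator gives no visible peak, apparently because it is stuck to protein. Her 16% is thus probably a floor. If the missing area is around half the visible bound area, the fraction would be 24/108, or 22%. That proportion is poorly established, so I need to measure it.

On Thursday I will load CO-treated cells and sample both groups before and after incubation. I will wash in calcium-free saline to clear external calcium and escaped chelator, freeze and thaw, and collect relaxed spectra at 37 °C. Besides free (F) and bound (B), I must fit the broad component near 7.3 ppm (P) and keep the baseline routine from swallowing it.

P counts as carrying calcium, so f = (B + P)/(F + B + P). A potassium salt spike gives total chelator per liter of cells, C, and each group's influx is C × Δf over 40 minutes. An ionophore-treated aliquot will test whether P really rises with calcium.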